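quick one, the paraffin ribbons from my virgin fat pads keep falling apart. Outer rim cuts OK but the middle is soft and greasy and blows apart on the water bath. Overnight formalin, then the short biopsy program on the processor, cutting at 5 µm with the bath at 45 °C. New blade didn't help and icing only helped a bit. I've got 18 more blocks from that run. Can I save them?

Yes, most likely. The biopsy program was too short for fat, so the centers never fully dehydrated, cleared and took up wax. Reprocess one block first, then the rest.

- Melt off the wax and give the tissue two or three xylene changes, an hour each.
- Follow with three hour-long changes of 100% ethanol. If the center looks raw, rehydrate, refix overnight and dehydrate again.
- Clear in two or three fresh xylenes, an hour each, until translucent, then give three hour-long wax changes, ideally under vacuum.
- Re-embed, chill well and cut at 5 µm with the bath at 38 to 40 °C, since 45 °C spreads fatty sections.

Recheck any immunostaining after reprocessing. Next time, spread the pads flat, fix for 24 hours and use the fatty tissue program.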